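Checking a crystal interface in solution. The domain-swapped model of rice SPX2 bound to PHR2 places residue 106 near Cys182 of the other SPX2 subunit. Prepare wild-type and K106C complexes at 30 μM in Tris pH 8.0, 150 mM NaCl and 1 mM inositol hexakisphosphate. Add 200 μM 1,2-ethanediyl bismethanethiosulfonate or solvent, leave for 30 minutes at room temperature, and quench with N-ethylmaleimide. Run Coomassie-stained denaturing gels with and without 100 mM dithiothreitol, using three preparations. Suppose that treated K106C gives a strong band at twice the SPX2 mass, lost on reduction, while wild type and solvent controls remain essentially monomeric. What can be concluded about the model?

My first question is whether the reagent could simply join molecules that bump into each other. Methanethiosulfonates react with any accessible thiol, and 30 μM is a fairly concentrated protein solution. However, wild type contains Cys182 and every other native cysteine and stays monomeric, so general reactivity does not explain the band. The solvent control also excludes appreciable spontaneous disulfide formation during handling.

That leaves the possibility that the new cysteine is unusually exposed and links separate complexes. To do so, a cysteine carrying one end of the linker must find a free thiol on another complex before reagent caps that thiol. I have 200 μM of a small, fast-reacting reagent with two reactive ends competing against tens of micromolar of bulky protein, so capping should largely win. Collisions might give a faint band, but they would have to compete far better than I expect to give a strong one. A neighbouring cysteine held within the same complex has a much higher effective concentration and can readily be captured.

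I also wonder whether the link could join the two copies of residue 106, since a gel does not identify the partners. That would require those positions to meet across a bridge only about 5 Å long, in an arrangement that happens to mimic the predicted result. This is possible, but less likely than the contact for which the mutation was designed. Loss of the band in K106C/C182S would establish the partner directly.

I would conclude that the result supports the domain-swapped model in solution. The complex contains two SPX2 subunits that become linked through reducible bonds when residue 106 is a cysteine, most plausibly to Cys182 of the other subunit. Because crosslinking accumulates trapped contacts, it does not measure the fraction adopting that arrangement at any moment or verify the whole fold, but the model has passed a specific test.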